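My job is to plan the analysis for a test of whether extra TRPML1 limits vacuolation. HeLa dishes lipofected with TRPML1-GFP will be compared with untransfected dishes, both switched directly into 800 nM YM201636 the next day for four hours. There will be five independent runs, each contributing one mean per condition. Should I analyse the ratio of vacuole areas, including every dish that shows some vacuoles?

Counting cells as replicates would be the standard complaint, but one mean per run avoids that.

A ratio does assume equal exposure above and below the line, and here only one group carries leftovers from an earlier procedure into the treatment. If those leftovers interfere with it, the error points the same way in every run. Statistics would then lend confidence to an artefact.

I have a specific reason to fear this: YM201636 can readily precipitate with transfection reagents. The evidence is a bench observation, with no mechanism or measured loss, so I have no correction factor to apply. The TRPML1 dishes could get less dissolved drug, form smaller vacuoles and look rescued. My inclusion rule would let them through, because 100 nM, an eighth of our dose, already causes mild vacuolation in four hours.

This has to be fixed at the bench. I'll ask for at least three washes before dosing, each with about 2 mL of warm complete medium per 35 mm dish, for transfected, untransfected and vehicle dishes alike. The drug must go into fresh medium. Each run will also need a mock-transfected dish, which should match the untransfected one and will make a better denominator. I'll replace my inclusion rule with two requirements: no new particles relative to the transfected vehicle control, and no weakened response after mock transfection. Any run that fails gets repeated with more washes, still at 800 nM.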